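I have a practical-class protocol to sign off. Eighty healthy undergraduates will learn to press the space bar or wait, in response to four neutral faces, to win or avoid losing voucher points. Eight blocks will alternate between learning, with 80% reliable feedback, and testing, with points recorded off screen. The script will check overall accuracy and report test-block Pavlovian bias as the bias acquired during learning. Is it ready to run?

The test is meant to reveal an existing tendency, yet it changes the circumstances in which that tendency is expressed. Once choices stop having visible effects, people may sense less control and defer to what the cues promise or threaten. They may also just become more guarded. A test like that can create part of what it reports.

Here I should expect test blocks to show more bias, by about 40%, though that figure isn't firmly established. Pressing falls chiefly for loss cues, costing around six points on go-to-avoid and adding around nine on nogo-to-avoid. Overall accuracy rises slightly, so the script's check would pass, and the class would credit the whole score to learning.

The task can stay, but the script needs changing before I sign. It must show all four accuracies for each block type, and calculate (go-to-win − go-to-avoid) + (nogo-to-avoid − nogo-to-win) for each. I'll adjust the comparison for block number, because testing always follows learning. The handout will predict a larger bias without feedback, and explain that the increase alone can't distinguish lower perceived control from more cautious responding.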